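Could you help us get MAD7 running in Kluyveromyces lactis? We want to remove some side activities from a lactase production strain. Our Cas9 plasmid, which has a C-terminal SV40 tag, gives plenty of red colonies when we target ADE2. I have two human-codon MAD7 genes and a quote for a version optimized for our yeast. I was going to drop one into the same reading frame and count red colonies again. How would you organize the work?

Make the nuclear localization signal a variable from the outset. Success with Cas9 doesn't show that SV40 will suit MAD7. In Komagataella phaffii, exchanging it for that yeast's Set7 signal can turn rare knockouts into common ones. The evidence is slim even there, so neither Set7 nor any native signal is a guaranteed winner in K. lactis.

1. Cross signals with genes, which is where your effort matters most. Fuse each MAD7 to SV40, to the Set7 signal and, if available, to a signal from a K. lactis nuclear protein. Use one copy just before the stop codon, with the same promoter throughout.

2. Hold off on the quoted gene. In K. phaffii, host optimization can eliminate editing and make transformants scarce, for reasons that remain unsettled. If you buy it, try it with every signal, because the preferred partner may change. Don't presume that more expression or more signal copies will help.

3. Prepare at least two ADE2 guides, since some are inactive. Reasonable starting choices, also borrowed from K. phaffii, are the developer's E. coli scaffold with flanking ribozymes, 21-nucleotide spacers, and adjacent motifs that begin with three thymines.

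4. Transform equal amounts of DNA and compare constructs guide by guide. Score color in 40–70 randomly selected colonies each, and note total yield as a possible indicator of toxicity. Repeat the leading combinations on another day.

5. Take the best pairing to your real targets, which may respond far worse than ADE2. Estimate the frequency p at each, then screen ln(0.05)/ln(1−p) colonies to be 95% sure of finding a mutant. At one in five, that is fourteen.

6. Sequence before banking strains, as in-frame changes can preserve the activities you want gone.

If your license and target sites allow it, keep Cas9 for everyday knockouts.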